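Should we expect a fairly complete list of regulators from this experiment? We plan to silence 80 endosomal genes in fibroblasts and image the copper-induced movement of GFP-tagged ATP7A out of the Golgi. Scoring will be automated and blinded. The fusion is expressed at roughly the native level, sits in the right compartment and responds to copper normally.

Subjective image scoring would be the common objection, but blinded automation answers it.

Completeness depends on whether an introduced marker notices everything that disturbs its natural counterpart. Following a physiological stimulus is a different ability from revealing a missing gene, and a marker can have the first without the second. If yours does, your list will be short, and real ATP7A regulators will be labelled irrelevant.

That is only a possibility for ATP7A. The warning comes from one adipocyte GLUT4 reporter, which has ordinary expression, localisation and inhibitor sensitivity but misses most knockdown effects on native GLUT4. Why is unknown.

To find out about yours, silence about ten known regulators equally well in tagged and parental fibroblasts. Follow GFP in the former, antibody-stained ATP7A in the latter, and endogenous transferrin receptor in both. Matching receptor responses with flat GFP responses would implicate the reporter. Recheck important non-hits in parental fibroblasts before leaving them off the list.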